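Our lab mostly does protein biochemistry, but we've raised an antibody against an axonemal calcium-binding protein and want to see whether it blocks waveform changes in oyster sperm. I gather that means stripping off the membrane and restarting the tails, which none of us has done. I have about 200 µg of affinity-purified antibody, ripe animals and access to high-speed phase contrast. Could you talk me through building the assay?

I'd build it in three stages: reliable reactivation, a measurable calcium response, and only then the antibody. Your 200 µg is plenty, since a 20 µl incubation at 100 µg/ml uses just 2 µg.

Take sperm from the gonad, keep them undiluted on ice, and check motility in seawater. Oyster sperm can take several minutes to get going, and a few millimolar ammonium chloride helps sluggish ones. As a starting recipe, dilute motile sperm tenfold into 200 mM potassium acetate, 20 mM HEPES pH 8.0, 2 mM magnesium sulphate, 1 mM EGTA, 1 mM DTT and 0.04% Triton X-100. After 30 to 60 seconds, dilute twentyfold into the same buffer with 1 mM ATP and no detergent. Tails should stay still without ATP, and you want about 70% beating with it. If they move without ATP, increase the Triton. If reactivation is poor, shorten the extraction and try 10 µM cAMP.

Next, compare free calcium from below 10 nM to 100 µM, calculated with MaxChelator, adjusting pH after adding calcium. Use BSA-coated chambers and film at about 500 frames per second at a fixed temperature. Measure bend asymmetry, beat frequency and percentage motile, then pick the lowest calcium giving a clear change. If only the high-calcium samples stay still, try lowering ATP towards 50 µM and use whichever level works throughout. High ATP and calcium together suppress reactivation in zebrafish sperm, though oysters may differ.

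Exchange the antibody into assay buffer without DTT, removing azide and glycerol. Incubate extracted sperm with 10, 30 and 100 µg/ml for 15 minutes on ice at low calcium, then reactivate at low and high calcium. Include buffer alone, matched nonimmune IgG and antibody preabsorbed with antigen, all held equally long because extracted sperm deteriorate. Score about 30 cells per condition blind, from at least three males.

A convincing block leaves beating intact but reduces the calcium response. If tails clump or stall, try Fab fragments to avoid crosslinking. If nothing changes, check binding to unfixed extracted sperm with a fluorescent secondary, since the native epitope may be hidden.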